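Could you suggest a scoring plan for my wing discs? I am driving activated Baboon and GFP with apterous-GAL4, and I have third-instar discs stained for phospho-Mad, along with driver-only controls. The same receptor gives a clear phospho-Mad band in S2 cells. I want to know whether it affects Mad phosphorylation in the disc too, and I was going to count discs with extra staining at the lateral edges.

Counting only extra staining could give you "no effect" even if the normal gradient has collapsed. Excess Baboon probably takes Punt away from Thickveins, while dSmad2 blocks its direct action on Mad.

Score loss and gain separately. Look for loss in the normally bright center and gain at the edges, using the GFP-negative ventral compartment to confirm that staining worked. If the center dims, co-express Punt and include a Punt-only control. Restored or excessive signal with the pair supports competition for Punt, though it could also reflect stronger Baboon activity.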